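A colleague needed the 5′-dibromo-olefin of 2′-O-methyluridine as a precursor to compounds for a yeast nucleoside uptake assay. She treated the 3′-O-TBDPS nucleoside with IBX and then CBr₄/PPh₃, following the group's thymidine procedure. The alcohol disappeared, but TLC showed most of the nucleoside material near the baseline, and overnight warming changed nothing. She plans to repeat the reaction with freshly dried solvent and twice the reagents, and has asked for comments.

The repeat should begin with protection of the uracil. Unlike thymidine, this nucleoside tends to form a polar dead-end product when its base is left free, so drier solvent and extra reagent are unlikely to help. The base may be reacting with the 5′-aldehyde, though the byproduct's identity is not established.

She should first mask the 5′-hydroxyl of her remaining starting material with dimethoxytrityl to prevent esterification. She can then benzoylate N3 with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine, allowing 3–4 hours at room temperature. After workup, an hour in 3% trichloroacetic acid in dichloromethane with 3 equivalents of triethylsilane frees the alcohol. Once washed with bicarbonate and purified, it should show no imide NH and a benzoyl carbonyl at about 168–170 ppm.

Her original two reactions should then convert roughly half of this alcohol into isolated olefin. She should try a small batch, and if baseline material dominates again, find out whether the benzoyl was lost.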